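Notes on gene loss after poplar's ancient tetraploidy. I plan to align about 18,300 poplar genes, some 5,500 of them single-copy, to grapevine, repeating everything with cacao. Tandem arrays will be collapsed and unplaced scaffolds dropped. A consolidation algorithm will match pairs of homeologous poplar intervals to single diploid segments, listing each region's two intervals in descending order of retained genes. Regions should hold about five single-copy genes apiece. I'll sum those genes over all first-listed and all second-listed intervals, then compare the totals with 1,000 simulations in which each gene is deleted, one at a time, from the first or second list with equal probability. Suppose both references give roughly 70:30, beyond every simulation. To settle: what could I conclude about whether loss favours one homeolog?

Listing the fuller interval first makes the first list win even when loss is random. With five single-copy genes and fair deletion, a region splits 3:2 with probability 20/32, 4:1 with 10/32 and 5:0 with 2/32. The fuller interval therefore averages 3.44 genes, or about 69%. My simulations omit this sorting and centre on 50:50, so unbiased loss would beat them all. Cacao would agree with grapevine because it undergoes the same sorting.

Thus 70:30 is roughly what chance predicts, and I couldn't conclude that loss favours either homeolog. I should simulate deletions within each region using its actual gene count, reorder each simulated pair, and only then compare totals.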